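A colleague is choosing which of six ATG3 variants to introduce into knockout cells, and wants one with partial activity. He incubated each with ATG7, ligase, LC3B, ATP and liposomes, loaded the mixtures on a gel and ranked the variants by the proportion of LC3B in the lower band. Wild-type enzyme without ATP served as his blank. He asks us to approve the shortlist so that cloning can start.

Hold the cloning, because an apparently partial variant could be completely inactive. ATG7 produces soluble AMPylated LC3B without help from ATG3, and it can share the lower band with LC3B-II. Your blank hides this, as both need ATP.

Rerun the panel with a no-ATG3 reaction. Collect the liposomes at roughly 180,000 × g for 30 minutes before adding sample buffer, then load matching proportions of pellet and supernatant. Rank by lower pellet band divided by total LC3B across both lanes. Choose a variant below wild type but clearly above the no-ATG3 value.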